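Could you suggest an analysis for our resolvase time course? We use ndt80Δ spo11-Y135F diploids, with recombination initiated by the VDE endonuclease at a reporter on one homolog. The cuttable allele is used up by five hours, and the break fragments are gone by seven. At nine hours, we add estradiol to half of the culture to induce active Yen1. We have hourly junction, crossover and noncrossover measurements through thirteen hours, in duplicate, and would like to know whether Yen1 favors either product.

Your source of breaks runs out well before Yen1 appears. Spo11-Y135F cannot cut DNA, and VDE has no targets left, so the ordinary comparison with the uninduced half is appropriate.

I would be more cautious with active Spo11. Such cells keep initiating recombination throughout an ndt80Δ arrest, and an induced nuclease probably cuts young intermediates that were on their way to becoming noncrossovers. Subtraction then takes away too much and creates an apparent crossover preference. Those experiments need breakage shut off before induction. Yours has no continuing supply of intermediates, so there is no reason to build a depletion strain.

Here is how I would analyze what you have.

1. Express junctions, crossovers and noncrossovers as percentages of their lane signals, and plot each replicate separately against time.
2. Take the uninduced curves as your background. They should be essentially level from nine hours onward, which you can see from the existing samples.
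3. Confirm that junctions fall in the induced half while products rise. If you have crosslinked DNA left, run a two-dimensional gel to establish that the substrate consists mainly of interhomolog double junctions.
4. At thirteen hours, subtract the uninduced crossover value from the induced one, and do the same for noncrossovers.
5. Divide the crossover difference by the noncrossover difference. About one means that Yen1 shows no appreciable preference, and a much higher figure means that it favors crossovers.
6. Report both replicates, and make sure that the product gains are large compared with the scatter between lanes.

Two replicates will separate a strong bias from little or none, but will not support fine distinctions. State the result as applying to accumulated junctions at this VDE reporter, since junctions initiated by Spo11 elsewhere need not behave identically.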